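When compared samples contain different parts of a mixed population, the difference between parts is easily reported as a difference between wholes.

Pig gut scaffolds, for example, contain smooth and wrinkled regions, and blood vessel cells survive better on the smooth. If two detergents are each tested on a different region, the worse detergent can win simply because it received the better tissue.

Likewise, DNA from ancient dental plaque can be assigned to a known gum bacterium when it belongs to a sister species. Because old and modern samples contain different shares of the two, genes can falsely appear to have been recently acquired.

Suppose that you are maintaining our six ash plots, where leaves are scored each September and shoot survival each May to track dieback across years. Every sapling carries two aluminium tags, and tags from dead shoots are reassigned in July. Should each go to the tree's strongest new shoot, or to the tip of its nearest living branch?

Replacement lets the sample's makeup drift, and the trend will drift with it. Shoot types correspond to the gut regions or bacterial species, and years to the detergents or eras. On badly damaged saplings, the strongest growth is often a collar sprout. Limited observations suggest that such shoots, when they exceed 20 leaves, suffer much less necrosis and mortality, for unknown reasons. Choosing them could make failing trees seem to recover.

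1. Move tags to ordinary branch tips.
2. Record shoot origin, leaf count and crown dieback.
3. Treat shoots above 20 leaves as a separate class, or exclude and report them if rare.
4. Compare years using ordinary shoots, then refit with all shoots to check sensitivity.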